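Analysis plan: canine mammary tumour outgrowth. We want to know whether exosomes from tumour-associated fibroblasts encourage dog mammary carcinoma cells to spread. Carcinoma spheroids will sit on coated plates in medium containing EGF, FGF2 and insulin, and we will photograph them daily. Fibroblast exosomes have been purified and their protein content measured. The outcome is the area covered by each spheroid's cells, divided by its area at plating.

The carcinoma's own exosomes and the supplements may already saturate migration, hiding any effect of addition. Our first experiment will therefore include suppression and add-back. We will select a GW4869 dose that lowers vesicle release per cell while preserving viability throughout. With DMSO matched, spheroids will receive vehicle plus liposomes (A), vehicle plus fibroblast exosomes (B), GW4869 plus liposomes (C), or GW4869 plus fibroblast exosomes (D). The primary contrast is D − C. Rescue with B resembling A will mean that fibroblast exosomes support migration when the carcinoma's own supply is reduced.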